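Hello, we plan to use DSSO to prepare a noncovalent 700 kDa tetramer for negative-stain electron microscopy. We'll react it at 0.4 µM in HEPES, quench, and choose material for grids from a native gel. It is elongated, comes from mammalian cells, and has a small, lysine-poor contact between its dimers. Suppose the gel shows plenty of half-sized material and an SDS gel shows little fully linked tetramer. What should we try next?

Before changing the reaction, consider that you'd be selecting particles by their survival in a procedure they won't meet on the way to the grid. An analytical step can strip off weakly held parts, which then look as though they were missing all along. Cell biologists meet this when warm enzyme treatment, used to detach macrophages, lowers a surface marker's signal, probably by cutting the marker.

For you, the gel is that step and the contact between dimers is what may give way. A DSSO-treated complex can dissociate during native electrophoresis while staying assembled in solution. Weakening by lysine modification is a plausible, untested reason. You might therefore undercount tetramers and abandon a usable preparation.

Run size-exclusion chromatography before discarding it. Compare treated and untreated protein at similar concentrations in physiological buffer, on a resin resolving 350, 700 and 1,400 kDa. Use the untreated peak as your reference, because an elongated shape affects elution. Don't raise the DSSO just to strengthen the SDS band, since a contact like yours may offer little to bridge. Take the matching, well-resolved peak to grids even if it splits on another native gel, and check there that the particles survive staining.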